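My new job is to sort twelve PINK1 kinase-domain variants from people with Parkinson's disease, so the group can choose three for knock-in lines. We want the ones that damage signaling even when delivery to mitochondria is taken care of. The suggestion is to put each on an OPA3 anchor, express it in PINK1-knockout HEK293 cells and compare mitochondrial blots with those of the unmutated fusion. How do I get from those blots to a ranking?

The ranking depends on the unmutated fusion being active, and a PINK1 band can't tell me that. In Flp-In T-REx HEK293 cells, the OPA3 version accumulates at mitochondria with no detectable phosphorylation of ubiquitin or Parkin, depolarized or not. If ours does the same, scoring abundance would make every stable variant look healthy, and scoring phosphorylation would make all twelve look dead. So I have to choose the backbone as carefully as the readout.

First, I'll make the reference construct from HSP60 residues 1–27 and PINK1 residues 111–581. That provides a common targeting signal and near-normal phosphorylation after depolarization. It's tempting to clone just the kinase domain, since all my variants lie there, but the helix starting at Ile111 and the C-terminal extension are both needed for association with the TOM import complex and for activity.

Second, I'll fix the assay conditions. Each construct goes into the knockout cells, and matched dishes get vehicle or 3 hours of 10 µM CCCP. I'll keep the mitochondrial preparations cold, in buffer with protease and phosphatase inhibitors and 200 mM chloroacetamide. Total PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin each get their own blot. Autophosphorylation alone won't clear a variant, because PINK1 can show it and still fail on ubiquitin.

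Third, I'll give the suggested anchor a fair test, since labs disagree about it and some see it recruit Parkin. It goes through that assay unmutated, next to wild type, kinase-inactive D384A and my HSP60 reference. If it signals, I'll titrate it to the level of depolarized wild type and consider it active if the signal holds. More likely I'll see working controls and a strong but silent anchored band, which settles the choice for HSP60.

Then I'll put all twelve variants into that backbone at comparable expression. Using CCCP-treated phospho-ubiquitin signals corrected for loading, I'll score each as (variant − D384A) / (HSP60 reference − D384A). The three lowest scorers that still reach mitochondria in normal amounts go forward for knock-in.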